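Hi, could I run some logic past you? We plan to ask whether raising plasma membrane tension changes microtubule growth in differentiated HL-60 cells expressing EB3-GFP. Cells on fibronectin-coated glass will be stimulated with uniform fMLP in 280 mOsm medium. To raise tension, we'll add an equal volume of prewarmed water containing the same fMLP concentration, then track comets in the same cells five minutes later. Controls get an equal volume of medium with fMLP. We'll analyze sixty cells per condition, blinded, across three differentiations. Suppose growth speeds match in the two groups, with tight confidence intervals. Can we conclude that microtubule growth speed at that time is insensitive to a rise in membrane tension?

The conclusion requires both that growth speed was unchanged and that membrane tension was elevated when it was measured. Blinding, paired tracking and tight intervals support the first, provided the intervals reflect variation among the three differentiations. Matched additions account for mixing, temperature and fMLP concentration.

The second depends on the perturbation. Adding an equal volume of water takes the medium from 280 to 140 mOsm, a strong shock that should swell the cells and raise tension promptly. However, neutrophil-like cells adapt. They unfold surface wrinkles, add membrane by exocytosis, and release potassium and chloride to recover volume, all of which can act within minutes. By five minutes, tension could remain high or could have relaxed considerably. A tension-sensitive growth rate might then have changed and recovered before imaging, giving precisely matching groups. Nothing in the design distinguishes this from insensitivity, and persistent swelling would not settle it, because a cell can stay enlarged after recruiting enough membrane to relieve the tension.

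Suppose instead that the cells remain swollen and tense. Water entry also dilutes tubulin, which tends to slow growth, and reduces crowding and viscosity, which can speed it. These effects could mask a response to tension. Close cancellation would require some coincidence, so this is the lesser concern for a tight null, although it limits how specifically an osmotic experiment can speak about tension. Recovery requires no coincidence, since adapting cells are expected to move back toward control values.

Matching speeds would therefore show that growth is unchanged five minutes after hypotonic shock, but calling it insensitive to tension carries a real risk of interpreting a stimulus that has already faded. Tether forces should be measured in parallel treated and control cells at five minutes, and the tension claim made, for this osmotic treatment, only if they are still clearly elevated.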